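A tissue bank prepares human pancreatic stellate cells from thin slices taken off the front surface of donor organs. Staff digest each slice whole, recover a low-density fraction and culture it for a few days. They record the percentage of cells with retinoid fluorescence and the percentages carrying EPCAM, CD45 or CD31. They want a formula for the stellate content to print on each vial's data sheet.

The customary calculation counts retinoid-positive cells lacking the three exclusion markers, but it leaves the organ's mesothelial covering unaccounted for. In mouse preparations, mesothelium can reach roughly a third of cells despite satisfactory retinoid, droplet, FABP4, EPCAM and CD45 results. Support for that figure is narrow, and the human fraction must be measured.

Suppose an aliquot holds N nucleated cells, of which G pass the customary gate. Because the slices include surface tissue, G may contain both S stellate cells and M mesothelial cells. Neglecting other contaminants, G = S + M. Stellate content is therefore at most (G − M)/N, and G/N overstates it by at least M/N.

To obtain M, validate a mesothelial stain such as GPM6A on human pancreatic sections, then count positive cells within the gate at the time of banking. Cross-check by qPCR for MSLN and UPK1B against the fibroblast gene DPT.

In mice, adding SCA1 selection reduces M. SCA1 has no direct human ortholog, so the bank would need to validate its own sorting marker and recount afterward.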